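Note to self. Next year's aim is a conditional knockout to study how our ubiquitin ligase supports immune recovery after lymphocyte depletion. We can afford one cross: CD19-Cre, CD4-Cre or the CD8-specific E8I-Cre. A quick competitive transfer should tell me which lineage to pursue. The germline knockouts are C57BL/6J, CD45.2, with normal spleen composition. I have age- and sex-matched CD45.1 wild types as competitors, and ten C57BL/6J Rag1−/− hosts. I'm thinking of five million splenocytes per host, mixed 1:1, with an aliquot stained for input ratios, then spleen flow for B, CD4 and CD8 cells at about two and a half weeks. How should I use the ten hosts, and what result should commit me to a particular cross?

Each host receives both genotypes, so differences in injection and environment largely cancel within the mouse. The input stain corrects for imperfect mixing, and normal knockout spleens mean each lineage should start reasonably near parity. Two and a half weeks allows substantial T cell expansion and generally precedes serious colitis. B cells expand less, so their ratio will say more about persistence.

Could rejection distort things? The hosts lack B and T cells and everyone shares an MHC haplotype, so that is unlikely. Host cells do carry CD45.2, like your knockout, but ordinary gating on CD19 and TCRβ keeps them out of the count.

Now ask what else distinguishes the competitors. The CD45.1 strain carries linked DNA from another background and may have drifted in its own colony. That can affect lymphocyte fitness, and need not affect all lineages equally. Ten identical transfers could therefore measure a strain difference very precisely and send you into the wrong cross. The input stain cannot reveal a bias that develops after injection, so some hosts must measure it.

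Next, consider what each cross deletes. CD4-Cre acts in double-positive thymocytes and removes the gene from both T cell lineages, whereas E8I-Cre spares CD4 cells. A CD8-only effect therefore points to E8I-Cre, a CD4 or shared T cell effect to CD4-Cre, and a predominantly B cell effect to CD19-Cre.

Give five hosts knockout plus CD45.1 cells, and five hosts wild-type CD45.2 cells, ideally from littermates, plus the same competitor pool. For each lineage, divide the output ratio by its input ratio and compare the groups on a log scale. Commit to the cross matching the strongest effect if it is roughly twofold or greater and its confidence interval excludes no difference. A shift shared by both groups justifies no cross. I am fairly confident that five per group will expose an effect large enough to deserve a year, though its reappearance in the conditional knockout remains an expectation.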